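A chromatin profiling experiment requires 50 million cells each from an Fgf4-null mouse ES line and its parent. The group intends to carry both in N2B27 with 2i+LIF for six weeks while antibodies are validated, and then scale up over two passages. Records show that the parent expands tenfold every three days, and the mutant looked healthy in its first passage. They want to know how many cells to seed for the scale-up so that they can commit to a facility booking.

The detail that matters is that an Fgf4-null line will spend six weeks without serum. Such cells can slow severely in long-term 2i+LIF, although MEK is already inhibited, and one healthy passage does not exclude this.

To see the consequence, let F be cells harvested divided by cells seeded. One passage turns S cells into S × F, and k passages give S × F^k. Reaching N therefore requires S = N/F^k, and any error in F compounds. Borrowing the parental value gives 500,000 cells. If the mutant's F were 3, purely for illustration, that seeding would deliver only 4.5 million.

Protect F first. From the outset, grow the mutant on fibronectin in 2i+LIF with 10% fetal bovine serum. Serum may not restore the parental rate, so seed at least 50 million/F², using recent mutant counts. Withdraw serum at least one day before fixation, and consider giving the parental control the same serum history.

The slowdown is known from a single laboratory without reported growth curves, so track cumulative doublings before confirming the booking.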